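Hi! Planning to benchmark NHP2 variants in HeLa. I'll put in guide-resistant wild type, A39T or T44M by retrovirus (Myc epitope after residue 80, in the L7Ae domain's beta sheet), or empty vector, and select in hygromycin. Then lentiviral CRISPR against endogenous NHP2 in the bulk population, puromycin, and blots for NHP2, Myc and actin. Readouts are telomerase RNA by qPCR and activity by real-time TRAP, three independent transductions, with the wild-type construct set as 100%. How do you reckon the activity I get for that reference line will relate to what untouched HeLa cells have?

I'd expect it to fall well below untouched HeLa wherever the knockout works, possibly to empty-vector levels, because your tagged wild type probably won't be functional.

The L7Ae domain is the compact fold that NHP2 uses to bind NOP10 and H/ACA RNA. Inserting ten mostly charged or polar residues into its beta sheet is likely to disrupt it. Without working NHP2, telomerase RNA is degraded and activity drops. Ribosome production suffers too, so true knockouts will stall or die, and cells that escaped editing will take over. The bulk activity could then drift back towards normal, but it would come from endogenous NHP2. Both variants carry the same insertion, so setting wild type to 100% would hide the failure, and a Myc band wouldn't establish function.

I'd remake the constructs untagged, or with a terminal tag. Before comparing variants, confirm that wild type restores growth, telomerase RNA and TRAP activity after knockout, against parental cells, a non-targeting guide and empty vector.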